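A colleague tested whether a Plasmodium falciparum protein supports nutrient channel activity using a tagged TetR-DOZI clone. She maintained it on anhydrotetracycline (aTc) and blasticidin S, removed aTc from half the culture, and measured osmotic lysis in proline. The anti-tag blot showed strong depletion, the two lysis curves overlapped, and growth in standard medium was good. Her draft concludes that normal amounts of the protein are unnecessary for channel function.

Both curves come from the engineered clone under blasticidin S, so neither establishes normal permeability. That selection can itself suppress host-cell permeability, while tagging or incomplete rescue by aTc can also impair the supposed control. Overlapping curves would conceal any such shared defect, and rich medium can sustain good growth despite poor transport.

The essential repair is to add the unmodified parent. After about four weeks off blasticidin S, with aTc maintained, she should assay clone and parent at matched stages, each with and without aTc. Using P = 1/lysis half-time, she should calculate the baseline ratio, P(clone, +aTc)/P(parent, +aTc), before the withdrawal ratio, P(clone, −aTc)/P(clone, +aTc). If the parent is indifferent to aTc, their product is the share of normal permeability left. Each estimate needs a confidence interval.

Her blot also needs an antibody against the native protein, since the parent has no tag.

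Should the baseline prove low, the draft must describe an impaired line with no detectable response to further depletion. A knockout, inducible if needed, would then test the protein's contribution.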